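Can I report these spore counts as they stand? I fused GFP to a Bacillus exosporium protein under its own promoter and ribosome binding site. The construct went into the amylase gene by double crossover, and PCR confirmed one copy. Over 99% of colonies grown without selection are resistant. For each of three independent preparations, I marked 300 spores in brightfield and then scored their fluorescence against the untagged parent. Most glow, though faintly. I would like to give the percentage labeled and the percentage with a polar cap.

Yes, ordinary proportions are appropriate here.

The time to worry is when a fusion is expressed from a replicating plasmid. Such strains can produce many dark spores despite marker retention above 99%, so resistance overstates labeling, and the dark subset may say little about the native protein. The remedy is to move the fusion into the chromosome. Yours is already there in one copy at the amylase locus, and you counted fluorescence directly. You have no strain to rebuild and no plasmid correction to make.

Proceed as follows.

1. Keep every spore you marked in brightfield in the denominator, including those that turned out to be dark.

2. Apply the same rule for calling a spore fluorescent throughout, based on untagged spores imaged with matching settings.

3. For each preparation, calculate p = fluorescent spores / n, with n = 300. Its standard error is sqrt(p(1 − p)/n). If p were 0.9, for example, that would be about 0.017, or 1.7 percentage points.

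4. Report all three values and their mean. The formula covers counting uncertainty within a preparation, while the spread between values shows how reproducible the preparations are.

5. Calculate the cap frequency separately as capped spores divided by fluorescent spores. Use the number of fluorescent spores as n for its standard error, and state that denominator in the legend.

Faint signal is no reason to change course. Single-copy fusions tend to be dimmer than plasmid versions while labeling more consistently, typically over 90% of spores. That guide comes from exosporium proteins in one species, and your own counts take precedence over it.

Describe the result as the fraction with detectable fusion protein. If you later want to claim that the fusion also does the native protein's job, test it in a deletion mutant alongside the untagged gene.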